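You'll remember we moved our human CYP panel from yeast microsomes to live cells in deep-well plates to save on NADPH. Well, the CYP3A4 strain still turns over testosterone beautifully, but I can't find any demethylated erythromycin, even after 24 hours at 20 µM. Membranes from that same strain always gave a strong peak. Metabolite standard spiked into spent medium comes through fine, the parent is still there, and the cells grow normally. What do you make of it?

My best bet is that erythromycin isn't reaching the enzyme. Testosterone diffuses readily into yeast, whereas erythromycin is bulky, mostly protonated in acidic medium, and liable to be pumped out. Your controls already argue against an inactive enzyme or a detection problem.

The quickest check is to split one culture into intact cells and a glass bead lysate, both at pH 7.4. Give the lysate 1 mM NADPH and test both substrates. Demethylation only in the lysate points to access. Then try these in order:

1. Improve uptake by resuspending induced cells at an OD600 of 20 to 50 in 100 mM potassium phosphate, pH 7.5 to 8, with 2% glucose and 100 µM erythromycin. Check that the pH holds, since acid also degrades erythromycin.
2. Reduce efflux with a pdr5 deletion strain, ideally one also lacking SNQ2 and YOR1.
3. Extract the pellet with acetonitrile, since your medium spike wouldn't reveal product retained in cells. This is worth doing straight away if you have pellets saved.

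If those fail, keep erythromycin on microsomes, using NADP+, glucose-6-phosphate and its dehydrogenase to regenerate NADPH cheaply. I'd also recheck other bulky or charged compounds that came up negative across the panel, as they could be false negatives too.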